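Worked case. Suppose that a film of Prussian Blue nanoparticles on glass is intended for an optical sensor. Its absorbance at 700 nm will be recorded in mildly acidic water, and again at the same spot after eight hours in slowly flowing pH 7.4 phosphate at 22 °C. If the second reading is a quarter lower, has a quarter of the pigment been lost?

The calculation converts everything that disappears from a signal into the loss of one substance. Whenever a second process feeds such a total, the estimate swells. Chemists grafting polymer onto cellulose meet this when loose polymer particles become trapped in the product and are counted as attached.

Here pigment loss is the quantity sought, and the colour change caused by switching liquids may be hidden within it. A durable film could be rejected.

Suspended albumin-coated Prussian Blue responds to pH 7.4 within seconds: its band moves to shorter wavelengths and weakens by about 20%. This is reversible and is not decomposition. A film may respond less or more slowly, so the result is undecided until checked. Blank with bare glass in buffer, read the film immediately after immersion, and continue for several minutes. Return a duplicate promptly to the starting pH, which should restore its spectrum if nothing has been lost. If the step is prompt and reversible, use the first buffer reading as 100%.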